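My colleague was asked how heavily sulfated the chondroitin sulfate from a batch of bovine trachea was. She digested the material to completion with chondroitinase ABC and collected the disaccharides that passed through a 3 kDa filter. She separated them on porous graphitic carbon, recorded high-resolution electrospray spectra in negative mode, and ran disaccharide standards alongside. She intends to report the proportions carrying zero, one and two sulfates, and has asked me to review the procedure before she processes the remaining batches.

Her choice of negative mode is right, and she should continue.

Negative mode becomes an unnecessary expense when the analytes are trimmed glycopeptides and the task is to identify the peptide and count its sulfates. There, gentle positive nanospray appears to preserve most sulfate on the precursor, while collisional fragmentation supplies the peptide identity. Her analytes, however, are free disaccharides. They have no peptide to sequence or to carry protons, and these small acids readily form anions. The routine procedure applies.

1. Confirm that digestion is complete by checking that absorbance at 232 nm has levelled off and does not rise with fresh enzyme. Include a blank containing enzyme and buffer.

2. Keep the source gentle. Inject a pure disulfated standard and look for lighter species at its exact retention time, which would reveal sulfate loss in the instrument.

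3. Extract the singly deprotonated ions at m/z 378.104 for the unsulfated disaccharide and 458.061 for the monosulfated forms. For disulfated forms, inspect both 538.018 and the doubly charged ion at 268.505.

4. Assign peaks by accurate mass and by retention against the standards. The 4-sulfated and 6-sulfated isomers have the same mass, so mass alone cannot distinguish them. If anomers separate, sum their areas.

5. Convert areas to molar amounts with a separate calibration curve for each disaccharide, since their responses differ. Check recovery with a spiked digest.

6. Divide each amount by the total. The average number of sulfates per disaccharide is the monosulfated fraction plus twice the disulfated fraction, provided that no more highly sulfated forms are present.

7. Repeat with independent digests and report the spread.

The result describes the average composition of the digestible chains in each batch, which is what she was asked to provide. Nothing in this request calls for a positive-mode run.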